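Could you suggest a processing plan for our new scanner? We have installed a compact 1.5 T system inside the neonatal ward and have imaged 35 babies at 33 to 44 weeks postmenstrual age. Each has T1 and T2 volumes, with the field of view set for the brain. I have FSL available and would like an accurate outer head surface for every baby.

Use automatic thresholding of T1, with T1-only Betsurf as your benchmark. Supplying T2 as well seems harmless, but can almost double Betsurf's average scalp error and inflate local errors further, across your age range. Thresholding generally keeps the worst misses smallest.

1. Check coverage first, since brain-focused scanning may cost you half the babies through cropped scalp. Also remove heads distorted by movement or swelling.
2. Select the intensity maximising w0 × w1 × (m0 − m1)². Here w0 and w1 are the voxel fractions on either side, and m0 and m1 are their means.
3. Fill the mask along all three planes and extract a single-voxel border.
4. Outline roughly a dozen heads manually, spread over four ages, with two repeated independently.
5. Calculate nearest-boundary distances from manual to automatic and back. Where means are comparable, choose by 95th percentile and maximum.
6. Compare model circumferences with bedside tape readings, looking for bias as well as correlation.

This advice has not been established across scanners, so let your tracings settle whether T2 earns a place.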